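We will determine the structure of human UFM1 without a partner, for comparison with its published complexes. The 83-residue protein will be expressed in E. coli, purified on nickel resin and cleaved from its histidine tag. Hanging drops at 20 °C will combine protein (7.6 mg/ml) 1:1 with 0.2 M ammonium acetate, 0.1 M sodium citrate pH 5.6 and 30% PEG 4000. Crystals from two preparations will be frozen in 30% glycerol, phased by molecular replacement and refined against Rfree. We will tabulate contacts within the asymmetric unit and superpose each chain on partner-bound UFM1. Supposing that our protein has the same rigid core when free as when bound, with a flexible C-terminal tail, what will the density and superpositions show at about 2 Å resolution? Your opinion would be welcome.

A UFM1 molecule here passes from purification buffer into a drop at roughly 0.4 mM, concentrates over days near pH 5.6, joins a lattice and briefly meets glycerol before freezing. These are mild conditions for a compact ubiquitin-like fold. Cooling may select particular side-chain conformations, but is unlikely to rearrange the core.

In the lattice, the molecule necessarily touches neighbours, possibly through surfaces normally used by partners. Such contacts may exist only in the crystal. They would matter if interpreted as evidence of a solution dimer, but tabulating them makes no such claim. To spoil the comparison they would need to shift the core backbone by an ångström or more, whereas packing usually affects only loops, termini and surface side chains.

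The density should therefore show a well-defined β-grasp fold, with continuous backbone and most side chains clear. The last few C-terminal residues should be weak or absent, unless a neighbour happens to hold them. Each chain should superpose on partner-bound UFM1 with a core Cα RMSD of roughly 0.5–1 Å, with larger differences at the tail and some loops. Fitting on the core alone will support the reading that partners bind an essentially preformed fold.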